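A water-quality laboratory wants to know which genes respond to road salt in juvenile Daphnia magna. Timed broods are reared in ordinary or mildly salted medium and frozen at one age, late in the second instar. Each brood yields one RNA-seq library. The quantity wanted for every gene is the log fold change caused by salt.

Start with what generates a count. A brood has a treatment T, coded 0 or 1, and a molt phase p, which age does not fix. Over a narrow range of phase, a gene's log expression is approximately

y = a + bT + cp + noise.

Subtracting the control mean from the salt mean gives

expected difference = b + cΔp,

where Δp is the average phase gap. If salted broods lag, Δp is negative, so a gene rising toward the molt looks repressed even when b is zero. Replication shrinks only the noise.

Recovering b therefore requires measuring p. The genes kkv and nvd1 rise into premolt, so the first principal component of their variance-stabilized counts estimates it. Because the straight line holds only locally, first identify sub-stages from expression clusters and marker levels, and compare within those replicating both treatments. Then test `~ phase + treatment` against `~ phase` by likelihood ratio. Scores must overlap between treatments, and b excludes anything salt does by delaying the molt.

Support comes from one D. pulex clone, so check that both markers track your own clusters.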